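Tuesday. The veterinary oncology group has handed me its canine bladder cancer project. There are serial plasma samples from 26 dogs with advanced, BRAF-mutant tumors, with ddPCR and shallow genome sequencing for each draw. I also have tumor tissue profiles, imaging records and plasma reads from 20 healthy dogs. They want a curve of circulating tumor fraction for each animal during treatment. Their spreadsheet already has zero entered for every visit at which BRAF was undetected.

Those zeros all come from a single position in the genome. A dog could test negative there while shedding plenty of tumor DNA, so I will change them to "mutation undetected" and estimate every draw from copy number.

I cannot trust small estimates automatically either. In human plasma, ichorCNA sometimes bottoms out around 5% despite low-purity settings, and often returns zero even with tumor DNA present. I do not know which behavior to expect in dogs, so I need to measure it.

I will build the canine reference from some healthy dogs and score the rest separately. Alongside them I will score draws where imaging and clinical records independently indicate little disease, since healthy animals might understate the background. I will also check whether estimates stop falling as positive BRAF fractions decline.

That gives me a band to shade on each curve, within which points are unquantifiable. BRAF-negative points far above it stay in as plausible tumor signal, and I will see whether their chromosome changes match the dog's tissue and neighboring visits.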